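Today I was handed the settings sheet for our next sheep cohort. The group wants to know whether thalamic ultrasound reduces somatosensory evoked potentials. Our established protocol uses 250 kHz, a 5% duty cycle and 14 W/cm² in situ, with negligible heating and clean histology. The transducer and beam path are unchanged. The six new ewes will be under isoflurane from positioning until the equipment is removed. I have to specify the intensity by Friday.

Most people would copy the established setting, and that is my first thought too. Is there any reason it would fail to carry over?

It would be doubtful if the sheep were going to be awake. Conscious animals can shake their heads or move suddenly at intensities that leave tissue unharmed, perhaps because they feel something on the scalp. Then I would try brief sonications in each animal and expect to come down to about a third.

These ewes, however, receive every pulse under isoflurane, so waking tolerance does not limit the dose. Turning it down would risk a weaker effect and break comparability with our earlier recordings.

I will specify 14 W/cm² for all six. Dividing by a skull transmission of about 0.26 gives a free-water pulse-average intensity of roughly 54 W/cm², which I will verify with the hydrophone. We will hold anesthetic depth steady, randomize on-target, off-target and no-ultrasound blocks, and compare evoked amplitudes with baseline. The sheet can go out today.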